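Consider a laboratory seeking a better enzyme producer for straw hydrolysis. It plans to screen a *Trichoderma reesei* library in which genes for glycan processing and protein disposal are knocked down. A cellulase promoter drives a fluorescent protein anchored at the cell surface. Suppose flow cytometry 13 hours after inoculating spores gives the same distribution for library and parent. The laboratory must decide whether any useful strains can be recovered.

A screen reports only the differences present at sampling. Libraries of this type can resemble their parent as germlings even when they contain hypersecretors. After 72 hours on cellulose, however, their protoplasts can retain fluorescence and show a brighter subpopulation. The explanation is open: the pathways may influence the reporter only during heavy secretion, or a restored marker may give transformants an advantage over an auxotrophic parent.

The following procedure adds about a week. Its digestion and recovery conditions are serviceable but not optimized.

1. Culture fresh pooled spores for 24 hours in minimal medium containing 2% glucose. Treat a marker-matched parent identically.
2. Inoculate one-tenth volume into minimal medium containing 2% microcrystalline cellulose, and induce for 72 hours at 160 rpm.
3. Release protoplasts at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotically stabilized buffer. Filter once they are abundant.
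4. Deposit the brightest individually in minimal medium containing 2% glucose and 1 M sorbitol. Sort three times the number required, since roughly two-thirds can be lost.
5. Shake gently at 28 °C for 96 hours, then plate 10 µL on potato dextrose agar.
6. Induce each clone for five days in flasks containing 2% microcrystalline cellulose. Express endoglucanase activity per unit of mycelial protein, as residual cellulose makes dry weight unreliable.

The last step is essential, because not every bright protoplast becomes a better producer. Evidence for the early blind spot is narrow, and another background or reporter could alter the timing or the surviving signal. An advantage over random picking is also unproven. Before adopting the method routinely, gate for size and compare about 20 bright clones with 20 random ones.

When protoplasts also overlap, try a later harvest and then assay random clones. When they separate, sort them and retain those that surpass the control in flasks.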